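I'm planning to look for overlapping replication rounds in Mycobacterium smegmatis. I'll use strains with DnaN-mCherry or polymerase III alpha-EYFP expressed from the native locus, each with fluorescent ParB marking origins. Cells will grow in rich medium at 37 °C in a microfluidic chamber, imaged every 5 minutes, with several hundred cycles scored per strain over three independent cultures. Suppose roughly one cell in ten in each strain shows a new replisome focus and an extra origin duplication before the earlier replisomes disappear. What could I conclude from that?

My first question is whether a new focus really means a new initiation. Sister forks can separate into two spots, and DnaN clamps can linger on DNA after synthesis, so counting foci alone could mislead me. Here, though, the new focus comes with an extra origin duplication, which fork splitting would not produce. The same pattern also appears with the catalytic alpha subunit, which lingering clamps would not explain. With a replication period of roughly two hours, 5-minute frames should resolve the order of events for any overlap lasting a few frames.

Next I wonder whether the tags could cause the extra initiations. That is a fair concern for DnaN, since the clamp helps regulate initiation in some bacteria, and an impaired fusion could also slow forks enough to make rounds overlap. But to explain the whole result, two different fluorescent proteins on two functionally different subunits, each expressed from its native locus, would have to generate the same abnormality at about the same frequency. I would expect tag damage to differ between them, so their agreement makes this unlikely, even if tagging shifts the exact percentage a little.

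The strains do share fluorescent ParB, so I consider that too. A disturbed ParB could alter origin segregation or spot counts, but a merely split spot would not recruit a new replisome. It would have to provoke real reinitiation in a tenth of cells, and nothing described suggests such a defect. Scoring replisome foci in a strain with untagged ParB would be an easy supporting check.

I would conclude that M. smegmatis can begin a new round of replication before the previous one ends, and that this multifork replication occurs in roughly 10% of cell cycles in rich medium at 37 °C. Several dozen events per strain, seen with two replisome markers and accompanied by origin duplication, support that reading well. The frequency applies to these growth conditions, and the observation does not identify what triggers reinitiation.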